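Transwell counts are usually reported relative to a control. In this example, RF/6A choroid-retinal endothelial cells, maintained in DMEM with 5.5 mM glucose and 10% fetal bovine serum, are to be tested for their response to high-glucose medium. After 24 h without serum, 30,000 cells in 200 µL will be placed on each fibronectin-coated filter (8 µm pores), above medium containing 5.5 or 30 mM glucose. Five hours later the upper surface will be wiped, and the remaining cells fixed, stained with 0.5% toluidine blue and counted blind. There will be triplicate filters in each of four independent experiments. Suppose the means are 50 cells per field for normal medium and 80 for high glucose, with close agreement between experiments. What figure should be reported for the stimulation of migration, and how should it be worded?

The filter assay was developed for leukocytes and adapted to adherent cells. It relies on cells passing through the pores, remaining attached underneath and changing little in number during the test. Adherent RF/6A cells on fibronectin-coated 8 µm filters suit these requirements. Proliferation could explain the difference only by yielding 60% more cells within five hours, which is implausible after serum starvation. Differential death on that scale is also unlikely in so short a time, particularly as the lower count comes from the cells' usual glucose concentration.

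Osmolarity deserves consideration because the extra 24.5 mM glucose raises it by roughly 8%. Cells generally compensate for such a modest change, so it is unlikely to account for the whole increase, although a contribution is possible. Even a large contribution would leave the measured response to high-glucose medium intact, and that is the stated question. A control containing 5.5 mM glucose plus 24.5 mM mannitol would be needed only to attribute the effect specifically to glucose.

Glucose also diffuses through the filter, so the cells experience both a declining gradient and a rising concentration. The counts therefore cannot distinguish directed movement from generally increased motility, but the word migration covers both.

The figure to report is 80/50, or 1.6-fold, which is 160% of control or a 60% increase. It should not be called a 160% increase. Suitable wording is: "High-glucose medium (30 mM) in the lower chamber increased RF/6A cell migration over 5 h by 60% relative to 5.5 mM glucose (80 versus 50 cells per field; four independent experiments, each with triplicate filters)." The accompanying error estimate should come from the four experiments.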